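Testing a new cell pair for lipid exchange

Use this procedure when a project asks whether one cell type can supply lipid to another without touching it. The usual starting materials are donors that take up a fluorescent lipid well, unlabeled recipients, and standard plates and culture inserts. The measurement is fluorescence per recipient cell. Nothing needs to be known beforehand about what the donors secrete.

1. Always pair 0.4 µm inserts with unfiltered donor medium, keeping donor-to-recipient ratios equal. Pores that stop cells may also stop large vesicles and droplets, hiding real transfer.
2. Label and rinse the donors, then allow about 24 hours in dye-free medium for carriers to accumulate.
3. Pellet cells gently, for five minutes at 300 × g, and recover the liquid with any surface lipid. Inspect it, since stray donors would reintroduce contact.
4. Transfer 500 µL per well to a 24-well recipient plate without filtering or freezing, so that large carriers survive.
5. Give additional wells the final rinse to reveal carryover, or 0.4 µm filtered medium to reveal filtration losses.
6. Measure internal fluorescence confocally at 6 and 24 hours. With background removed, 1 − (filtered / unfiltered) estimates the fraction lost.
7. Accept a controlled positive by either route as contact-independent transfer. Two negatives call for direct co-culture before any claim about contact.
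8. Treat success with unfiltered medium alone as a clue to large carriers. Support for that explanation is limited, so check whether albumin-bound probe sticks to the filter, and image isolated particles.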